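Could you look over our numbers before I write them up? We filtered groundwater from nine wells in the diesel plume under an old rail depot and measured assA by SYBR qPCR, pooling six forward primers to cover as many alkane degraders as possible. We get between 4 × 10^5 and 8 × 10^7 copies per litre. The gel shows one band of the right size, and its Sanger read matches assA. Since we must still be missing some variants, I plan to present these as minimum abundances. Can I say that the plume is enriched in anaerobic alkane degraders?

Your numbers come from a dye that fluoresces with any double-stranded product. Pooled primers meet thousands of genomes in groundwater, and whatever unrelated genes they amplify are counted as assA. Products of similar length share a band, and individually rare sequences disappear beneath a Sanger trace. Both checks can pass even when most distinct sequences cannot be identified as assA, so your minimums may be overestimates.

The first two steps below matter most.

1. Run the same assay on uncontaminated wells at the depot. Clean water can give a signal above the detection limit, and plume values near that background do not show enrichment.
2. Deep-sequence products from high, low and background wells. Put adapters on every primer, keeping the qPCR proportions.
3. Merge and quality-filter the reads, cluster at about 97% identity, and search a general nucleotide database so that unrelated genes can be recognised.
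4. Start by requiring 70% identity and coverage against known assA. Read the annotations, then check candidates in a tree with verified references and pyruvate formate lyase as an outgroup.
5. Label clusters target, off-target or unresolved. For each well, calculate f = target reads / total quality-filtered reads, with and without unresolved reads counted as target. Use reads because clusters differ in abundance.
6. Multiply apparent copies by each f and see whether the plume still exceeds the adjusted background. This is only a sensitivity check, since purification and reamplification shift proportions. If the difference disappears or f is low, redesign the primers around confirmed local sequences and retest.

If you must write now, report apparent copies and say that non-specific amplification may have inflated them. They are not strict upper bounds either, given extraction losses and missed variants. Measure alkylsuccinates to support any claim of actual degradation, remembering that the absence of genes or metabolites does not exclude it.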